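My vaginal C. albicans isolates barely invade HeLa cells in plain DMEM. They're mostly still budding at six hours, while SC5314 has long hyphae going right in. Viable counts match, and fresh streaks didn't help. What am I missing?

It's most likely the DMEM. Many vaginal isolates stay as yeast or make only short germ tubes in it, but filament in RPMI-1640, and without hyphae you'd expect little invasion. SC5314 filaments unusually readily, so that control can work even when the medium doesn't suit your isolates.

To check this for your strains, run a plate without HeLa cells, comparing DMEM, serum-free RPMI, and DMEM with 10% serum as a positive control. Use washed yeast from overnight YPD cultures grown at 30 °C, diluted to about 100,000 per mL because crowding suppresses hyphae. Prewarm the media, incubate at 37 °C in 5% CO2, and score 100 cells per strain at 3, 6 and 24 hours.

If RPMI rescues them, repeat the infection in it for every strain, including SC5314, checking that uninfected HeLa cells tolerate the change. Leave serum out, since it drives even weak filamenters into hyphal clumps and can hide strain differences. If they're just slow, extend the infection to 12 and 24 hours with a lower inoculum to limit overgrowth. Use differential staining and report invasion per hypha as well as the percentage forming hyphae, which separates poor penetration from poor filamentation.

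If they keep budding even in serum, confirm the species by MALDI-TOF or ITS sequencing, since C. glabrata is common in vaginal samples and makes no true hyphae. For confirmed C. albicans, keep the plain DMEM result as a finding specific to that medium, and try a vaginal line such as VK2/E6E7 before calling them poor invaders in general.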